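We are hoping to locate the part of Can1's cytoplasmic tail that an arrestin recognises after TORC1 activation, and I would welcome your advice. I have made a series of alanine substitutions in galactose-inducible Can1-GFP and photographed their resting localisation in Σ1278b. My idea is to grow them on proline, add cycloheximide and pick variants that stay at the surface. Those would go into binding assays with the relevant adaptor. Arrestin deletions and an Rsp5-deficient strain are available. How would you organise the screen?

A quick screen under those conditions could label the real recognition region as dispensable. In proline-grown cells, cycloheximide internalises Can1 without Art1, Bul1 or Bul2, so a variant that has lost adaptor recognition may still leave the surface. The evidence is slim and the mechanism unknown, but you can check with the triple deletion.

First, change the medium. Use minimal medium at pH 6.1 whose only nitrogen source is 10 mM ammonium sulfate. Cycloheximide still increases TORC1 activity there, and the response needs Bul1/2. Supply no arginine, lysine or histidine, and complement any auxotrophies genetically. Otherwise you risk mapping the site that substrate transport exposes to Art1.

Second, validate the assay with unmodified Can1-GFP in wild-type, art1Δ, bul1Δ bul2Δ, triple-deletion and Rsp5-deficient hosts. Induce with galactose, add 3% glucose, wait an hour, and treat with 50 µg/mL cycloheximide for three hours.

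Third, fit two concentric ellipses to each cell, one enclosing the membrane and one excluding it. Calculate mean membrane intensity over mean internal intensity. A decrease from untreated controls indicates endocytosis. If all the adaptor mutants show one, test another nitrogen source before going on.

Fourth, confirm that Npr1 undergoes a rapamycin-sensitive mobility shift. At 30 minutes, immunoblot for weak, slower-running Can1 ubiquitin conjugates, which should be missing without Bul1/2.

Fifth, put your variants through the same imaging and blots, and challenge them separately with 5 mM arginine. Those that resist cycloheximide but still respond to this Art1 control are your best candidates for Bul binding assays. Resistance alone does not prove a binding defect.

If proline is unavoidable, screen in ypt6Δ cells with ammonium as the stimulus. Without that recycling block, Can1 mostly reappears at the membrane. Finally, do not read vacuolar accumulation after cycloheximide as a pure TORC1 effect, because the drug may impair recycling too.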